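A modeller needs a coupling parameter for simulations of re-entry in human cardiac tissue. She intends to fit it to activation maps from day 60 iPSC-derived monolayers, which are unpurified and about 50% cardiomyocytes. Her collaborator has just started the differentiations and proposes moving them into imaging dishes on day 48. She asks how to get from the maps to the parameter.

Start with what the camera measures. A wave covering distance L in time t has apparent velocity v = L/t. In a continuous sheet with fixed membrane properties, velocity scales with the square root of the diffusion coefficient D. If a simulation using D₀ gives velocity v₀, the fit is D = D₀(v/v₀)².

Now suppose that the sheet consists of weakly joined clusters. Detours and slow crossings add a delay d, so v = L/(t + d). The fitted D shrinks by the factor [t/(t + d)]². Doubling the travel time therefore quarters D, making re-entry too easy to sustain in the model.

That delay depends on how the cells reconnected after dissociation. Unpurified cardiomyocytes often reconnect poorly when dissociated beyond roughly day 20, even with 10 days to recover. The day 48 transfer thus risks building a handling artefact into every simulation. Keeping d small requires young cells at transfer, which gives this procedure.

1. Replate all groups on one day between 12 and 18, after coordinated beating begins. Apply TrypLE for about 5 minutes at 37°C, then seed on Matrigel in RPMI/B27 containing 10 µM Y-27632.
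2. Leave them in the imaging dishes until day 60, comfortably exceeding the 10-day minimum. Maintain undissociated controls alongside.
3. Confirm intact wavefronts and 1:1 capture at 60 and 100 bpm.
4. At 100 bpm, correlate calcium traces from two equal regions at least 10 mm apart along the propagation path, with first peaks aligned. Look for at least 0.8, using the controls to adjust for noise.
5. Check pixel amplitude maps for connected branches, and compare velocity and maximum capture rate with the controls. Then fit D.

Evidence for the day 20 boundary is limited to one laboratory. In an unfamiliar line, test transfers on days 14, 18 and 24, all mapped at the same age.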